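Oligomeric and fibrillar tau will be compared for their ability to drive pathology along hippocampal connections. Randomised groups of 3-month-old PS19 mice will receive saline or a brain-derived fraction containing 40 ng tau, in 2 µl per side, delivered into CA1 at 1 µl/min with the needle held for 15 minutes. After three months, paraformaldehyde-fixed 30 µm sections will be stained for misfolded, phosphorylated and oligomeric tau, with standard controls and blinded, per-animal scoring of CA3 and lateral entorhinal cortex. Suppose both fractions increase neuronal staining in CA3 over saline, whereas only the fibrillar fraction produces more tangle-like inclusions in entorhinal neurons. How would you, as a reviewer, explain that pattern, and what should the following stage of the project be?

My first question is whose tau the antibodies see, since they could bind both the inoculum and the mouse's transgenic protein. Some injectate could reach nearby CA3, but 40 ng, dispersed and subject to three months of clearance, is very unlikely to fill neurons there and form entorhinal tangles. Without recruitment of host tau, I'd expect at most remnants near the track, plus the spontaneous PS19 pathology that saline already measures.

I also wonder about the route. CA3 and lateral entorhinal cortex both send axons to CA1, so their terminals could take up seeds directly. That is quite plausible and still counts as movement along connections, although it leaves synaptic transfer unproven.

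As a reviewer, I'd accept that both fractions induce host tau pathology in connected neurons, with the fibrillar fraction better at producing mature, distant inclusions, probably because its seeds are more persistent or template fibrils more efficiently. Fewer tangles wouldn't establish that oligomers travel less or are less harmful.

Next I'd ask for a time course with neuron counts and thioflavin S or insoluble tau measurements, to separate spread, maturation and toxicity. Tau-depleted fractions would confirm the active ingredient, and examining regions with no direct CA1 connection would test onward transfer.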